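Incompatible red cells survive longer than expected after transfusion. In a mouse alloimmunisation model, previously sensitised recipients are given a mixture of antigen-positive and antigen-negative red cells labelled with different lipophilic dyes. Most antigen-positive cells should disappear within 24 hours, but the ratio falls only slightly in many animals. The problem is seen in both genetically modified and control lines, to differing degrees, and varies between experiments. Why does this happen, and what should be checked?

Most likely, sensitisation has produced too little antibody in many recipients, which would explain variation across both lines and experiments. First, crossmatch pretransfusion serum against donor cells by flow cytometry and plot IgG binding against clearance.

1. Low antibody indicates weak priming. Standardise donor dose and blood storage, confirm seroconversion, and challenge at two to four weeks. Where the model needs it, give about 100 µg poly(I:C) intraperitoneally a few hours before priming.
2. Good titres with poor clearance suggest antigen modulation, well described for KEL and HOD cells. Stain survivors for antigen, IgG and C3 at 10 minutes, 2 hours and 24 hours. Early clearance followed by a plateau with antigen loss is biology, so compare early time points.
3. Too many cells can exhaust the available antibody. Try five to tenfold fewer, and confirm each donor's antigen expression.
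4. Labelling can distort the ratio through dye transfer or damage to reference cells. Swap dyes and normalise to naive recipients given the same mixture.

If variability persists, passively transfer a titrated dose of pooled antiserum or a known clearing antibody. This also separates defective antibody production from defective clearance in the modified line. Check that your antigen supports rapid clearance at all, because some antibodies coat cells without removing them.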